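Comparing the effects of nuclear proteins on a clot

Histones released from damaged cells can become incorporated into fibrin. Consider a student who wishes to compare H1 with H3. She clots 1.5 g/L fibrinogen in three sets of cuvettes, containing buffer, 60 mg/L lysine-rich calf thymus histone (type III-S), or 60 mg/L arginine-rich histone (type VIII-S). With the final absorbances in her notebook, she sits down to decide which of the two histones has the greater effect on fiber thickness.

She must first establish which proteins she has compared. The names of these fractions refer to amino acid content. The lysine-rich material should indeed be largely H1, but arginine is abundant in both H3 and H4, and core histones are recovered together. Type VIII-S should be presumed to contain chiefly H4 and H2 variants, with little H3. Her third treatment is thus "mixed core histones, 60 mg/L," followed by the lot number. The intended comparison requires fresh clots containing recombinant or individually purified H3.

This composition has not been established across suppliers or batches, so she should examine her own. Tryptic LC-MS/MS estimates the share of each family, provided that variants are grouped and shared peptides enter the total only once. A 15% SDS-PAGE gel with purified standards guards against underestimating H3, whose short fragments can escape detection.

Her absorbances cannot settle the identity of either powder. Type VIII-S may raise turbidity as much as the H1 fraction or far less, and may make fibers thicker or thinner. A conclusion about thickness requires electron microscopy of treated and control clots.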